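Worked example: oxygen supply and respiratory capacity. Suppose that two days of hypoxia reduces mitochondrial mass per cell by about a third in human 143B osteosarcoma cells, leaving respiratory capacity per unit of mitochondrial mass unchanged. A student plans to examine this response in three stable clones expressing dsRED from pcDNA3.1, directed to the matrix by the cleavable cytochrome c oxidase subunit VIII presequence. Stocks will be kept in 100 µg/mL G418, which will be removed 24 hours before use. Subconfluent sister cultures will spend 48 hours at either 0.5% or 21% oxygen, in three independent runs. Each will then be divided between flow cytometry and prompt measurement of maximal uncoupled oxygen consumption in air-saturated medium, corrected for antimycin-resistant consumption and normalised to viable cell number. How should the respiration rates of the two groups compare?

Let's start with what the instrument sees, which is oxygen disappearing. Uncoupling drives the respiratory chain to capacity, antimycin lets us subtract non-mitochondrial consumption, and air-saturated medium removes any oxygen limitation. We are left with mitochondrial mass per cell times capacity per unit mass.

Could filling the matrix with dsRED give or hide a difference? Heavy expression can burden mitochondria, but these clones grow stably, and each is compared with its own sister culture. A shared proportional penalty cancels. To erase the effect, dsRED would have to cut capacity by a third in the normoxic cells alone, which is unlikely. If hypoxia left mitochondrial mass and function untouched, we would expect about equal rates.

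We might also worry that dsRED needs oxygen to mature, so hypoxic cells could look dimmer without losing mitochondria. That could distort the flow cytometry, and we would want an independent marker before reading brightness as mass. But our respiration is divided by viable cell number, so fluorescence never enters the calculation.

So we multiply two thirds of the mass by unchanged capacity per unit mass. The hypoxic cultures should show maximal respiration per viable cell about a third below that of their 21% oxygen sisters, in all three clones.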